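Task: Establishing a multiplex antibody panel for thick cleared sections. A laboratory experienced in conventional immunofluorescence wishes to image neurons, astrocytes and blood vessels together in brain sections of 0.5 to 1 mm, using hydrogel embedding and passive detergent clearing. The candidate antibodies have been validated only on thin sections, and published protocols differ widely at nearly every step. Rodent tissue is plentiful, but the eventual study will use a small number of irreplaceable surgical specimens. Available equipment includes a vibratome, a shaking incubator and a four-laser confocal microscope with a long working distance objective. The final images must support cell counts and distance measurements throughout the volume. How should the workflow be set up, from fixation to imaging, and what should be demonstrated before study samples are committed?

Develop the workflow on 500 µm rodent sections, moving to 1 mm only if necessary, since diffusion takes roughly four times longer. Start with NeuN, GFAP and collagen IV from different hosts, plus DAPI. GFAP misses many astrocytes, so consider SOX9 for counts.

- Fix in 4% paraformaldehyde for 24 hours at 4°C, using immersion to mimic surgical handling, then section.
- Infuse overnight at 4°C with 4% acrylamide and 0.25% VA-044. Degas and polymerize for three hours at 37°C.
- Clear in 4% SDS, pH 8.5, at 37°C, starting with one to two days, then wash for two days in PBS with 0.1% Triton. Longer clearing can reduce labeling depth, probably by damaging epitopes. This varies between labs, so compare one, two and three days, choosing by each antibody's signal through the depth rather than by transparency.
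- Shake in primaries at about 1:100 to 1:200, then cross-adsorbed secondaries, allowing four days each and a day's washing after both.
- Index match overnight to suit the objective, and image channels sequentially at 1 to 2 µm steps.

Screen antibodies first on SDS-treated thin sections. If epitopes fail, try a milder method such as Ce3D.

Before committing specimens, demonstrate central labeling on a cut cross-section, clean single-label and no-primary controls, and agreement between automated and manual counts at every depth across three batches. Correct distances for tissue swelling and axial distortion.

Finally, pilot on spare human tissue, which clears more slowly and contains lipofuscin. Recheck clearing time there and at the final thickness. Reserve far-red for the weakest marker.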